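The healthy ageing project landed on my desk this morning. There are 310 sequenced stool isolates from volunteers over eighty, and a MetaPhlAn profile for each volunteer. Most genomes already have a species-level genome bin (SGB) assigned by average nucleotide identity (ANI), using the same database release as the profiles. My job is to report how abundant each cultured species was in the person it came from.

A quick merge could give whole bins false zeros or another organism's abundance. MetaPhlAn follows markers, which can point away from the nearest genome even when releases match. Strong ANI scores won't protect me.

With only 310 genomes, I'll simulate reads from each and profile them exactly as the stool was profiled. Wherever a bin consistently returns another SGB, I'll adopt that label, and I'll settle mixed bins isolate by isolate. The same run can supply labels for genomes below the ANI cutoff. Only then will I look up abundances.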